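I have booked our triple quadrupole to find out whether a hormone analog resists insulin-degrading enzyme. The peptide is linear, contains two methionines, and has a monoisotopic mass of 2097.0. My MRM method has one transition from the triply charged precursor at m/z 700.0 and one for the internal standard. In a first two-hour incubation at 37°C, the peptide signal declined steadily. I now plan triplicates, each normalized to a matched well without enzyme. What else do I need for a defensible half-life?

The most important change is to add transitions for oxidized full-length peptide. Your first quadrupole currently discards it, although it has not been cut and can become nearly half the peptide in two hours. Matched wells may miss this loss, because oxidation can differ when the enzyme preparation is present. That dependence is poorly understood, so measure oxidation in each sample.

1. Acquire full scans of a starting and a final sample, looking for cleavage products and for gains of 16 and 32 Da, or more.

2. Add a precursor for each full-length form found. With one and two oxygens, the triply charged ions lie at m/z 705.3 and 710.7.

3. Choose transitions from their product ion spectra. A product ion shifts by 16 divided by its charge for each added oxygen it retains. Widen the acquisition windows, since sulfoxides usually elute earlier and may give several peaks.

4. Determine each form's response relative to the parent using deliberately oxidized standards of known concentration. Sulfoxides can fragment differently, so equal MRM areas need not mean equal amounts.

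5. Run the triplicates with internal standard in the reaction. Take time zero before adding enzyme, and quench all aliquots of this metalloprotease reaction with an equal volume of 0.5 M EDTA. Digest insulin alongside to confirm activity.

6. Divide each area by its relative response, add all full-length forms, and divide by the internal standard area to obtain R(t). Plot 100 × R(t)/R(0), and tabulate the oxidized fraction separately.

7. If that total decays while cleavage products accumulate, fit an exponential and report ln(2)/k. If it holds, with no products and with insulin digested, report no detectable cleavage. Loss without products calls for checking adsorption or other modifications.

This measures resistance to cutting. The oxidized analog may be less potent, so remaining activity needs its own assay.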